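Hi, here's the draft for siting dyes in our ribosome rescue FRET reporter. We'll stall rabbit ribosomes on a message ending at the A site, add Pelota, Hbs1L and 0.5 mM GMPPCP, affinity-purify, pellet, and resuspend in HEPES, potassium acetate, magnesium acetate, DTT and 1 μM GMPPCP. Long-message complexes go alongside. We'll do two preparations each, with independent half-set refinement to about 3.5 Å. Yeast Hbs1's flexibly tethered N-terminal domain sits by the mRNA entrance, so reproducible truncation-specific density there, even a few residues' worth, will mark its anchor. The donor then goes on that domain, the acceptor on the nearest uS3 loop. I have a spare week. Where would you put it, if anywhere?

A cryo-EM map registers ordered scattering material at a position. The plan needs a small patch of it to mean that Hbs1L's N-terminal domain is anchored there. For that, the density must be real, must belong to Hbs1L, and must come from that particular domain. Duplicate preparations and independent half-sets address the first requirement. The other two rest on the yeast analogy and the long-message comparison.

What does that comparison actually change? It changes whether RNA occupies the entrance channel, and probably how well the rescue factors bind. An empty channel could let a ribosomal protein loop or tail settle differently, or admit part of another protein carried through purification. Either could yield reproducible, truncation-specific density exactly where expected. At about 3.5 Å overall, and probably worse locally, a few residues are unlikely to reveal their sequence, and a flexible tether leaves no continuous path back to the factor. More particles could sharpen the feature without identifying its owner.

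The drop to 1 μM GMPPCP also catches my eye, because nucleotide loss might release Hbs1L. But the complex is assembled at high concentration with a nonhydrolyzable analogue, and loss of the factor would be evident from its missing GTPase body. Misassigned density would give no such warning. It could lead to a donor on a domain that never docks near the acceptor, after all the work of labelling uS3.

The yeast position makes the assignment plausible, but testing it requires changing the domain while holding the message constant. I would put the week into the same truncated-message complex made with Hbs1L lacking its N-terminal domain, retaining the purification tag and comparing particles with clear Pelota and Hbs1L GTPase density at matched resolution. If the feature is present with full-length protein and disappears with the deletion while those remain, I would proceed with the proposed dye sites. If it persists, or the deletion prevents a fair comparison, I would not treat it as the anchor, and would site the pair on the resolved Hbs1L body and a neighboring ribosomal loop.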